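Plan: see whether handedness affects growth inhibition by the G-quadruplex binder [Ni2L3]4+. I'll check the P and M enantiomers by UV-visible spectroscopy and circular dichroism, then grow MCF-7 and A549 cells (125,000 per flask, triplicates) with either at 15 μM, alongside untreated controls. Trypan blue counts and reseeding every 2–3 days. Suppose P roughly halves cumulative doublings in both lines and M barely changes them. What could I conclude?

I could conclude that handedness affects growth inhibition: at 15 μM, P inhibits net growth of both MCF-7 and A549 much more than M does.

The comparison is a clean one. The enantiomers have the same composition, charge and behaviour in achiral surroundings. Matching UV-visible spectra will confirm equal concentrations, and equal but opposite CD spectra will confirm opposite handedness at comparable enantiomeric purity. General effects of adding nickel, ligand or a 4+ cation apply to both, so the near-normal growth with M argues against those as the explanation.

The effect would also be large. If controls completed ten doublings and P cultures five, that would be about a 32-fold difference in cumulative cell yield, far beyond ordinary counting and reseeding error. Agreement between the two lines would show that it is not peculiar to one of them.

Could P simply enter cells more readily? It could, but unequal uptake of mirror-image compounds would itself have to arise from chiral recognition, for example by transporters, membranes or serum proteins. That would be one way for handedness to affect growth, so it leaves my answer intact. Internal dose would matter for a claim that P acts more strongly at G-quadruplexes in cells, but this experiment asks only about growth and does not identify the target.

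For the write-up, I will plot cumulative doublings against time for P, M and untreated cells, showing the spread of the triplicates. Doublings at each passage are log2(viable cells harvested/cells seeded). The trypan blue counts will also indicate whether appreciable cell death accompanies the lower yield. The result would read: “At 15 μM, growth inhibition by [Ni2L3]4+ is enantioselective in both lines, with P roughly halving cumulative doublings and M having little effect.”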